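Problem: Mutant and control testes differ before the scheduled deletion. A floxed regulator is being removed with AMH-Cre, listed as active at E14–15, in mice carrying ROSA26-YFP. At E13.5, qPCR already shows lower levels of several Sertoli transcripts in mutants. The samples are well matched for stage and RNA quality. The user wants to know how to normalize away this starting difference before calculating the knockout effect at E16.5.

Do not subtract it, because it may be the knockout effect. This driver can label essentially all Sertoli cells by E12.5, with protein loss about a day later. Published dates mean only "recombined by then." Immunostain YFP and the target at E11.5, E12.5, E13.5 and E14.5, sexing the youngest embryos by PCR. Score labeling and protein loss separately, and confirm excision by PCR on sorted YFP-positive cells. Calculate effects against stage-matched controls. Results vary between labs and E11.5 is not a proven negative, so verify any baseline in your colony.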